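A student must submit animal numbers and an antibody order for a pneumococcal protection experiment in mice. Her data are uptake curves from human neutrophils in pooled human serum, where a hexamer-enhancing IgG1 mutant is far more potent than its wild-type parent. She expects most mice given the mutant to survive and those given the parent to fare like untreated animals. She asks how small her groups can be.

**1. Can these curves justify small groups?**

No. A parent that looks inactive with human complement can still protect mice, leaving her experiment underpowered.

**2. What should she measure first?**

She should titrate both antibodies with human neutrophils in 2.5% recipient-strain serum, including that serum heated at 56°C for 30 minutes as a control.

**3. How should the result change her request?**

If the gap narrows, she should plan for a smaller effect and larger groups. Uptake is not a validated predictor of dose, so she should test the parent at the mutant's dose and about triple it.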